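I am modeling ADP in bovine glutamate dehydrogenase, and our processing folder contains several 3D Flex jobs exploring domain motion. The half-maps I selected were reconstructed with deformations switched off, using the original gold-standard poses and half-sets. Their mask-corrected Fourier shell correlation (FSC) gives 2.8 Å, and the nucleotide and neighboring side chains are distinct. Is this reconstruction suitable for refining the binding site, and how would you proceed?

Half-maps arise by combining two separate sets of particle images according to their assigned poses. When one learned deformation model also warps both sets, their noise can become correlated, sometimes visibly only outside a tight mask. You switched deformations off and retained the original poses and split, so that model contributed nothing to your maps. Treat them as a conventional reconstruction and accept the corrected FSC. Check local resolution around the pocket, fit ADP with standard ligand restraints, and refine against this map. Then assess geometry and model-map agreement as you normally would.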